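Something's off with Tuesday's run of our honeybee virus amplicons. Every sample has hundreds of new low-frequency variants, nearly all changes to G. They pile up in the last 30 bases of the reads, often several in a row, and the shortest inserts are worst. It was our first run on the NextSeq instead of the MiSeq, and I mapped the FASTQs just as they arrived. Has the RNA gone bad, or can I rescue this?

You can almost certainly rescue this, and it doesn't look like RNA damage. The NextSeq uses two-colour chemistry, in which no signal is read as G. With short inserts, reads run through the adapter and then go dark, producing G tails that often have high quality scores. Your MiSeq used four colours and may also have been trimming adapters automatically.

1. Run the original FASTQs through fastp with adapter and poly-G trimming. For paired reads, start with --detect_adapter_for_pe --trim_poly_g --length_required 50, and supply your kit's adapters if detection fails. Quality trimming alone won't reliably remove these tails.
2. Check in FastQC that the adapter signal and the rise in G at the read ends have gone, especially in read 2. If short tails persist, lower --poly_g_min_len from 10 to about 5.
3. Remap with an aligner that soft-clips, such as BWA-MEM, then remove amplicon primers with iVar trim or samtools ampliconclip.
4. Call variants again, rejecting any supported only near read ends.

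Try your worst sample first. The excess G calls should all but disappear. If they don't, crop the last 30 bases and check that every amplicon remains covered.

Before combining these results with earlier runs, put the MiSeq data through the same pipeline so that processing differences don't masquerade as biology.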